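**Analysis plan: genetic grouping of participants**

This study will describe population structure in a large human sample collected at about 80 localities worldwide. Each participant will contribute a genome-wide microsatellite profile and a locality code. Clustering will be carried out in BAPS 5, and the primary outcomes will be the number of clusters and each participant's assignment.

Because a modest maximum cluster number, K, can hide about half the clusters in such data, we will first cluster entire localities, taking the highest log marginal likelihood from ten runs at K = 30 as our target. Keeping participants, loci, model and the default uniform prior unchanged, we will then cluster individuals starting from that partition. If that option is unavailable, we will increase K into the high hundreds, exceeding half the participant count as required. We will report the best individual-level solution that reaches or surpasses the target.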